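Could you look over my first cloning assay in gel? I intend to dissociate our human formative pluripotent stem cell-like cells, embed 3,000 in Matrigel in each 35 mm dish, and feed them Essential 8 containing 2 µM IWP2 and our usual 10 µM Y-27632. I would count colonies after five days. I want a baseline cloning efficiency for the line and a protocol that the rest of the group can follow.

A colony count includes only cells that survive seeding, and sparse single human pluripotent cells in Matrigel with Essential 8 and IWP2 die even with Y-27632 present. Your baseline could therefore make a healthy line look poor. Essential 8 has no albumin, and supplying it alongside the inhibitor brings survival close to what the commercial supplement CloneR achieves. Labs differ in their results with this addition, so the plan includes a check on your line.

1. Dissolve 100 mg of human serum albumin in complete Essential 8 to make 10 mL of a 1% solution, and filter-sterilise it. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. You can use 10% CloneR in place of both albumin and Y-27632.
2. Prepare a second batch with Y-27632 and IWP2 but no albumin. Divide one cell suspension between the two media, allowing three dishes for each.
3. For each dish, mix 3,000 cells in 100 µL of the appropriate medium with 100 µL of Matrigel.
4. Let the gel set at 37°C for 30–60 minutes, then cover it with 3 mL of the same medium.
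5. Maintain every supplement for five days. IWP2 preserves colony shape and suppresses mesodermal differentiation, so it also stays in during later culture.
6. Count on day 5 and calculate percentage efficiency as 100 × colonies / 3,000.

Good growth in both sets means you can omit albumin. Poor growth in both calls for trying CloneR and reviewing dissociation, density and the Matrigel lot.

For ongoing cultures, the group can seed 20,000 cells per dish and passage every 4–6 days, though the benefit needs checking at that higher density. Write the assay protocol with 1% albumin plus 10 µM Y-27632 as its default.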